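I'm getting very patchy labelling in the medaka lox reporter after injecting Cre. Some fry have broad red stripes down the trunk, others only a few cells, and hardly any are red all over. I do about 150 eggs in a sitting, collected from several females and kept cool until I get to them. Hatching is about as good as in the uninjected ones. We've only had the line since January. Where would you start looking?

I'd start with the age of the eggs when you inject them. Broad stripes and scattered cells suggest that Cre is acting after cleavage has begun, and with 150 eggs from several females, some are probably past the one-cell stage. Cooling slows development, but can't make up for time already spent on the female.

Keep males and females apart overnight, bring them together a pair or two at a time, and collect within minutes of spawning. Put the eggs straight into chilled medium, work in batches of twenty to thirty, and skip any showing a cleavage furrow. You have roughly an hour before first cleavage at normal temperature.

If freshly collected eggs are still patchy, I'd consider these, in order:

- The Cre may be missing the cytoplasm. Yolk injection works poorly in medaka, so aim into the cell, with phenol red to confirm placement. Check the drop regularly, because the tough chorion damages and blocks tips.
- The dose may be low or the Cre may be fading during the sitting. Normal hatching suggests room to try two and four times as much, using a fresh aliquot kept on ice. If you're injecting plasmid, switch to mRNA or protein, since DNA expresses late and mosaically.
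- The reporter may itself express unevenly, which is worth checking in a line you've had so briefly. If it has a default colour, see whether that's uniform in uninjected fry.

One morning should separate most of these. Inject fresh eggs at your usual and higher doses, plus some held as usual, and dish them separately by female and injection order. Better results in fresh eggs point to timing, improvement with dose points to too little Cre, and differences that follow the parent suggest the reporter.

Meanwhile, raise your reddest fry and outcross them. Offspring inheriting the switched allele carry it in every cell, so patchiness in those implicates the reporter. If they're uniform, you have a fully red stock to fall back on.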